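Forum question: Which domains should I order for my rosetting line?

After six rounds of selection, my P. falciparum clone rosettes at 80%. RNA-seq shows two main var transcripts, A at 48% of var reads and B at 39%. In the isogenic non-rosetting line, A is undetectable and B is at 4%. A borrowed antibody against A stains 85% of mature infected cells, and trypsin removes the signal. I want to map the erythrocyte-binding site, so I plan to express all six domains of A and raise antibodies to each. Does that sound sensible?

Best answer: Spend that first order on both A and B. Your argument for A assumes one PfEMP1 per cell. If your cells display two, selection enriches both, and a passenger can be unique to the rosetting line and stain nearly every cell. B's low level in the control doesn't clear it, since a small minority of cells could be expressing it there.

1. Keep both transcripts, because both are abundant and enriched.
2. Rank them by head structure without dropping either. DBLα1.5, 1.6 or 1.8 followed by CIDRβ, γ or δ favors rosetting. DBLα2-CIDRα1.1 suggests EPCR binding, although some variants with other CIDRα1 heads do rosette.
3. Express both NTS-DBLα regions now. Make each adjacent CIDR separately as a comparator and second immunogen, and leave the downstream domains for later.
4. Incubate uninfected erythrocytes with each protein, starting at 100 µg/ml for an hour on ice. Measure binding by flow cytometry against known rosetting and non-rosetting NTS-DBLα controls.
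5. Raise IgG to each NTS-DBLα. Test rosette disruption at 0.1–100 µg/ml for an hour at 37°C, alongside IgG to an irrelevant variant.
6. Stain both lines with every antibody. For stained fractions p and q, at least p + q − 1 react with both. Use the CIDR antibodies, cross-adsorption and two-color staining to separate co-display from cross-reactivity.

Map the variant for which staining, binding and disruption agree. Failed disruption alone is inconclusive, but failure to bind as well points to a passenger. If neither protein binds, check folding and try other domains. Rosettes that survive 5 µg/ml trypsin for five minutes suggest another adhesin family.

Co-display has been described in very few lines and may reflect culture adaptation, so don't assume you have it. Still, two extra constructs cost far less than a second round of immunizations.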